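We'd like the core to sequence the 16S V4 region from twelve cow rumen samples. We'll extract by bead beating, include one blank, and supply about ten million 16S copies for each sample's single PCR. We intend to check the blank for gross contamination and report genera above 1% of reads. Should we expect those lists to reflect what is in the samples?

A lone blank gives an incomplete inventory, since molecules present at around one copy per reaction turn up in some tubes and not others. In sparse samples, such reagent strays can take a visible share of the reads while missing the blank, and so get reported as residents.

For that to happen, a few molecules must be an appreciable fraction of the template. You are supplying ten million copies, so a genus at 1% represents roughly a hundred thousand. A chance contaminant falls short by about five orders of magnitude, and even the kit's dominant contaminants should lie far below your reporting line.

So yes, expect the listed genera to come from your samples. Send the twelve extracts and the blank, and we'll run one PCR each, for you to analyse as planned.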